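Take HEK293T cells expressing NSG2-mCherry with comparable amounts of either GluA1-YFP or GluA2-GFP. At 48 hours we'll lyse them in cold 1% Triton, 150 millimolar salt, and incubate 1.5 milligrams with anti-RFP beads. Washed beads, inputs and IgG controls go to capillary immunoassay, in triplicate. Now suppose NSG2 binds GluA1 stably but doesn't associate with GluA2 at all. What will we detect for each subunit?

If I ended up wrongly concluding that NSG2 binds both subunits, despite good inputs and clean IgG lanes, something would have had to bring GluA2 down through the bait itself. IgG beads capture no bait, so they would miss that.

My first suspect is the tags sticking together. GFP and YFP can dimerise weakly with their own kind, but mCherry is an engineered monomer from a distant coral protein and has no appreciable affinity for them. Even the GFP self-interaction, at roughly 0.1 millimolar, is far too weak to survive dilution and washing, and I would need something orders of magnitude tighter. Anti-RFP antibodies generally don't recognise GFP or YFP either, so I can set the tags aside.

Next I wonder whether two overexpressed membrane proteins could come down in a shared membrane fragment or aggregate. For that to mislead me, a substantial share of both would have to remain together after extraction and clearing. Cold 1% Triton normally solubilises AMPA receptors from HEK cells adequately, so with a properly spun lysate I would expect a trace at most.

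Could GluA1 carry GluA2 along in a mixed tetramer? That would matter in neurons, but here the subunits are expressed separately, and HEK293T cells have no meaningful supply of their own AMPA receptors to form a bridge.

So I expect both subunits in their inputs at comparable levels, at roughly 130 kilodaltons with the tags, although apparent sizes can shift in capillaries. The anti-RFP beads should recover NSG2-mCherry from both lysates. GluA1-YFP should give a clear peak in that precipitate, well above its IgG control, while GluA2-GFP should be absent or near IgG background.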